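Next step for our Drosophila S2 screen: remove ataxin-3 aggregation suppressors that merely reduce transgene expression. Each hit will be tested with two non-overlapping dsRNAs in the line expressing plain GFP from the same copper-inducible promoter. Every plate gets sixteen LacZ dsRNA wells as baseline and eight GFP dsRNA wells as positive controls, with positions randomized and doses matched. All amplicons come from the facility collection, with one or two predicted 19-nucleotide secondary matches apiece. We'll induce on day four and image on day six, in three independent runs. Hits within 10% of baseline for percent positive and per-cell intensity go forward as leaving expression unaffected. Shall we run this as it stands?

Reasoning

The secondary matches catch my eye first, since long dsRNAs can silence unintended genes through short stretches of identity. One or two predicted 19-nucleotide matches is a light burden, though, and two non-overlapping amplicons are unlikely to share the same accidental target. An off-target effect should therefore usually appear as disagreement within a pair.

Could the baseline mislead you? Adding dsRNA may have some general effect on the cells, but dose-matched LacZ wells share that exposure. Yet that covers only what all dsRNAs have in common. I have been assuming that the LacZ sequence does nothing of its own, simply because the gene is bacterial. You said that all the amplicons carry one or two secondary matches, and that includes this one. Each hit has a second amplicon to vouch for it, while the reagent that defines normal expression has none.

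If LacZ dsRNA silences a fly gene that supports copper induction or general expression, the baseline will be too low. A hit that reduces expression by the same amount will look unchanged and go forward, although it is exactly the artifact you want removed. Sixteen randomized wells would only measure the wrong baseline precisely, and the GFP dsRNA wells would still fall well below it. This may not be happening, but the design takes that on trust.

I would therefore change the plates before running. Include identically induced wells without dsRNA, and wells with a dose-matched, unrelated control dsRNA that has no predicted 19-nucleotide matches. Compare LacZ with both, for percent positive and per-cell intensity.

Agreement well inside your 10% window clears LacZ, and an equal drop with both dsRNAs points to a general treatment effect that dose matching handles. If LacZ alone is low, score the hits against the new control instead.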